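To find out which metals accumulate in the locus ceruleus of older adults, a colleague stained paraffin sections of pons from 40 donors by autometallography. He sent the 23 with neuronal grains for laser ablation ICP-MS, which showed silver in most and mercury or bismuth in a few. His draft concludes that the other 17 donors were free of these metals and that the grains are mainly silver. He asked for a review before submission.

The 17 donors described as free of metal never went under the laser. Their stains speak only to reactive inorganic deposits, whereas ablation registers any chemical form. Despite the stain's greater sensitivity, he should expect roughly half or more to show metal, usually silver. That guide is tentative and derives largely from people with multiple sclerosis, so he needs his own figure.

1. Apply both techniques to adjacent sections from all 40 donors. Compare the same side, since the left and right nuclei can differ.

2. Put a known positive in every staining run, and use a counterstain-only section to distinguish neuromelanin. Record the percentage of neurons holding at least ten grains.

3. Map silver-107, mercury-201 and bismuth-209 on 7 µm sections with a 50 µm spot, adding phosphorus for cellularity. Locate the nucleus from the neighbouring stained section, and check any iron map against it.

4. Score the maps blind, with thresholds drawn from blanks and surrounding tissue. Accept signal that follows the anatomy, and distrust cut edges. Check doubtful silver against silver-109 for interference and against processing blanks for contamination.

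5. Tabulate all four outcomes. Divide the ablation-only count by all stain-negative cases, currently 17, and give a binomial interval. With sound controls, ablation-only cases suggest a form that the stain cannot develop, although proof requires speciation. Stain-only cases suggest deposits below the ablation limit, so the maps cannot serve as a screen either. Describe metal in double negatives as undetected.

6. Test the claim about the grains. Silver often maps in unstained tissue too, so its presence makes it only a candidate. Following the laboratory's cyanide procedures, pretreat an adjacent section with potassium cyanide to remove silver, then repeat the stain. Loss of grains supports his conclusion, while persistence points to mercury or bismuth.

The first step is the one most likely to change his paper.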